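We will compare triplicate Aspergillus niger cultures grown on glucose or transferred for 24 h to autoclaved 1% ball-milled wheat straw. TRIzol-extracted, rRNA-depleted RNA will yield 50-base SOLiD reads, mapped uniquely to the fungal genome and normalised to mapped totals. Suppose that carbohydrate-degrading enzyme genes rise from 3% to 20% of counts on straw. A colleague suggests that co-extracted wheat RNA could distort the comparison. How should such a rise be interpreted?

Wheat RNA could distort the comparison only by surviving preparation and then being counted as fungal. Straw is dead, dried tissue with little intact RNA, and autoclaving followed by 24 hours with a nuclease-secreting fungus will degrade it further. TRIzol would recover surviving fragments, and rRNA depletion might miss them, but they would mostly just consume sequencing capacity. Few 50-base wheat reads would map uniquely to A. niger, and unmapped reads never enter the denominator. To explain the rise, wheat would have to supply roughly a sixth of all mapped counts, concentrated in fungal carbohydrate-degrading genes. That is implausible.

The straw could also affect recovery. Milled particles can adsorb nucleic acids, and polysaccharides and phenolics can carry through TRIzol and inhibit library enzymes. These effects mainly reduce yield or quality, and have no evident way to enrich one functional class of transcripts nearly sevenfold.

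Preparation and transfer do affect what the fungus experiences. Milling makes cellulose more accessible, autoclaving releases some soluble sugars that can act as inducers, and leaving glucose relieves CreA repression and may cause partial starvation. Derepression could contribute appreciably, but it is part of the real response to this change of substrate. A no-carbon transfer would be needed only to separate that contribution from induction by straw.

The rise should therefore be read as a real, large shift in fungal transcript abundance towards carbohydrate degradation on milled, autoclaved straw relative to glucose, and wheat RNA is not a credible explanation. It is about a 6.7-fold increase in share of counts, which does not directly measure transcripts per cell or enzyme activity. Because the remaining genes fall from 97% to 80% of the total, otherwise unchanged genes will appear roughly 18% lower, which should not be mistaken for repression.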